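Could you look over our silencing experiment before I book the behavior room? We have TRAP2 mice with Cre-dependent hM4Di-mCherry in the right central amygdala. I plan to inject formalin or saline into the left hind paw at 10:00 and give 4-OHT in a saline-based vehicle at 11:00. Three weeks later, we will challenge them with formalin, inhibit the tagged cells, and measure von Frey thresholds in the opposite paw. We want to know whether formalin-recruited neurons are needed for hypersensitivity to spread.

A result from that schedule could credit formalin-recruited neurons with an effect of silencing cells that respond to handling and needles. Both populations contain CreER at 11:00, so both would acquire hM4Di. Saline mice would expose the extra tagging without telling you which cells changed the behavior.

Move 4-OHT to 15:00 in both groups. Noon is still too early, but after five hours the injection response has mostly faded and formalin-driven activity continues. Habituate the mice for five days, and inject without general anesthesia, which activates this nucleus.

The timing evidence is thin, and the direct comparison of delays comes from TRAP1, so check your own line first. Count mCherry cells after formalin or saline at two and five hours, alongside mice given only 4-OHT. Start the behavioral cohort with whichever delay leaves saline near that baseline and formalin well above it, even if fewer neurons express the receptor.

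Late tagging suits your question because it favors cells active as sensitization develops. It may miss purely acute responders, so draw no conclusions about those.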